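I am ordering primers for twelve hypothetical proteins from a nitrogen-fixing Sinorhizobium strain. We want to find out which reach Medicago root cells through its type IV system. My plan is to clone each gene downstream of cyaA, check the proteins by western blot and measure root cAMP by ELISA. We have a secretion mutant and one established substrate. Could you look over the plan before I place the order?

Order primers for two fusions per gene, CyaA–candidate and candidate–CyaA. Leaving the C-terminus free sounds safe because most type IV signals lie there, yet some substrates are efficiently exported only with CyaA attached to that very end. Your current design could miss them while producing excellent westerns. Do not choose by protein family, since members can have opposite preferences.

Budget for 24 candidate plasmids, plus CyaA alone and your established substrate in its proven orientation. Use one promoter and backbone, and place a stop codon only at the end of each fusion. Leave truncations for later.

Verify expression and assay every plasmid in both strains. Set background from uninoculated roots and the reporter-only control. Score each fusion independently: a repeatable rise that clearly drops in the mutant supports delivery, whatever its partner does.

A negative whose partner is missing remains inconclusive. If both are expressed and negative with sound controls, write "translocation not detected" and give the orientations and harvest times. Few proteins underpin this advice, so only your paired measurements will show how much it matters here.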